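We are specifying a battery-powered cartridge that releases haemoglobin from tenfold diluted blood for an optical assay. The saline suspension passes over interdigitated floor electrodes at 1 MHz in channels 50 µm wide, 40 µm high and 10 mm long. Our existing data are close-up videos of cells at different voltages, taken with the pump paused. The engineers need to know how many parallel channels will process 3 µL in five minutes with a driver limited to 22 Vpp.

Channel count depends on the fastest flow that the driver can lyse completely. The paused videos cannot supply this, because negative dielectrophoresis holds unpumped cells over electrode centres, where the field is weak. They could make an adequate driver look useless.

We will first map threshold voltage against speed under continuous pumping, which forces cells past the electrode edges. Starting at 1.5 mm/s, we will verify unpowered cell passage, apply 22 Vpp, and compare outlet with inlet after several transit times. Success requires continued entry, an empty outlet, no buildup, and the return of cells after switching off. We will reduce the voltage in 1 V decrements until cells survive, with cooling between runs, and repeat at higher speeds.

The fastest speed u that clears with some voltage to spare gives the flow per channel, Q = 7.2u, in µL/hr for u in mm/s. The target is 36 µL/hr, so we need 36/Q channels, rounded up. The assembled cartridge must pass effluent counts and stay well below 50 °C for all five minutes.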